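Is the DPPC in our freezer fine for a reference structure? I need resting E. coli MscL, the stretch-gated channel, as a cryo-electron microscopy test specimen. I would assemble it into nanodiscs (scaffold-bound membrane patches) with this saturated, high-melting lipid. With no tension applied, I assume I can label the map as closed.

Best answer: Check before labeling it. In nanodiscs of DSPC, a longer saturated relative of DPPC, this channel flattens and partly expands with no applied force. DMPC and DOPC discs keep it closed. Whether DPPC shares the effect is an open question, but if so, your resting reference would be partly expanded.

To use your stock, make DPPC and DOPC discs together, image each briefly, and compare membrane-spanning heights in side-view averages before collecting in bulk. If any lipid will do, buy DOPC and use that.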